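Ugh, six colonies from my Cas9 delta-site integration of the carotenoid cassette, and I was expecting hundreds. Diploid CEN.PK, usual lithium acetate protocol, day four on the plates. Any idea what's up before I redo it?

My best bet is that Cas9 is killing the cells, since cutting many delta sites overwhelms repair. In order of likelihood:

1. There's too little donor for the breaks. Use 2 to 5 µg with about 500 ng of guide plasmid, and check that the donor's delta arms lack an intact target.
2. The transformation was poor. Use log phase cells, fresh PEG and freshly boiled carrier, with three hours of recovery before antibiotic selection.
3. High copy integrants are growing slowly. Keep the plates three more days and look for tiny orange colonies.

Run a guideless plasmid alongside the repeat. Hundreds of colonies there implicate cutting, while a handful implicates the transformation. PCR check any coloured colonies you already have, and if killing persists, integrate a marked donor without Cas9.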